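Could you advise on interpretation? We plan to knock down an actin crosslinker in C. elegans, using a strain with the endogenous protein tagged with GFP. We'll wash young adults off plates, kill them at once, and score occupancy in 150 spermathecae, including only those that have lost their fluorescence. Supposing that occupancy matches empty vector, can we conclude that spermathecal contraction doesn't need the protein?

Most reviewers would ask whether the RNAi worked, but your fluorescence criterion covers that. My concern is that you remove one component and inspect only whether the job got done. Any other means of doing it will shrink that component's apparent role. Disable cargo sorting at the Golgi, and proteins still drain away along microtubule-dependent tubules, with the full defect emerging only when those are blocked too.

Your worms crawl until collection, and body wall contractions may force embryos out, so you could wrongly dismiss the crosslinker. That explanation is untested, but normal occupancy can coexist with mostly failed transits in immobilized animals, on the evidence of one gene.

Call a normal count unresolved. Mount about ten live adults per group on 5% agarose with 0.05 µm beads, and film first ovulations for up to 30 minutes. Score unfinished transits as failures, and compare entry, dwell and exit times. Drop the gene only if these match controls too.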